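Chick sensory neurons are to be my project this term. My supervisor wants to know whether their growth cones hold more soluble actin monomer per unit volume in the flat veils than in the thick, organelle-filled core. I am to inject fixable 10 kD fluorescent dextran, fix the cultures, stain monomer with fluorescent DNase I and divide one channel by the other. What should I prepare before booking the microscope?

I need spare coverslips to learn how much staining remains once soluble protein is washed out. Dextran handles thickness but cannot tell me what the probe has bound. In cultured Aplysia growth cones, live detergent extraction takes away most peripheral staining and spares proportionally more in the center. Should chick cones do likewise, I could be crediting the core with soluble monomer it doesn't have.

I'll fix one coverslip for 20 minutes in 4% formalin in a buffer suited to chick cells, then permeabilize it. Its sister gets 3–5 minutes of extraction while alive. My starting recipe is 1% Triton X-100, 100 mM PIPES (pH 6.9), 10 mM KCl, 100 mM NaCl, 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, about 20% sucrose, about 10 µM phalloidin, 10 µM Taxol and about 10 mg/mL BAPTA, with its marine osmolarity of roughly 1000 mOsm brought down for chick. One wash in PIPES-based buffer follows, then 20 minutes in that buffer with 4% formalin.

Both get 5 µg/mL fluorescent DNase I, matching exposures and background subtraction. For veils and core separately, I'll calculate mean extracted signal over mean fixed-first signal.

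Low or matching fractions leave my original ratio standing. Anything else gets reported alongside it and sends me to longer extractions with a mitochondrial marker that withstands detergent. A signal still declining could reflect unfinished washout, so I won't subtract it. For a steady signal on mitochondria, I'll first try masking them in marker-labeled, fixed-first cones and recalculating. A steady signal elsewhere has an unknown source and calls for confirming the gradient with another monomer probe.

My benchmate asks, "Do people actually know why the center hangs on to the stain?"

The cause is unsettled. Mitochondria may bind the probe, or the center may hold real monomer through extraction. Subtraction could therefore discard the very thing I'm measuring, so I'll run the paired coverslips first and let the fractions choose my next step.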